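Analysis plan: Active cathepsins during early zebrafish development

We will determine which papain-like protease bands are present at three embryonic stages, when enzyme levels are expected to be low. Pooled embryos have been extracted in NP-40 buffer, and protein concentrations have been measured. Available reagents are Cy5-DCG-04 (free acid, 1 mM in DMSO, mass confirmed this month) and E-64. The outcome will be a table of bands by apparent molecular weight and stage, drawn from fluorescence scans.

The probe will be diluted from stock and used without pretreatment. Scarce proteases in detergent extracts can be obscured when the standard ethyl ester of this probe is used, because it labels many other proteins. That calls for an hour of hydrolysis in 10 mM NaOH and 10% DMSO. Our stock is already the free acid, so there is no ester to remove, and base would only put the epoxide and dye at risk.

Extracts will be adjusted to equal protein concentrations in 50 mM sodium acetate, pH 5.5, containing 2 mM DTT. Each will be split, with one half receiving 10 µM E-64 and the other receiving solvent for 30 minutes. Both will then receive 1 µM probe for one hour in darkness at room temperature. Reactions will be heated in reducing sample buffer and resolved in adjacent lanes.

A band will enter the table only if E-64 competes it. If signals are weak, we will select a labelling time by the ratio of competed signal to background and apply it to every stage.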